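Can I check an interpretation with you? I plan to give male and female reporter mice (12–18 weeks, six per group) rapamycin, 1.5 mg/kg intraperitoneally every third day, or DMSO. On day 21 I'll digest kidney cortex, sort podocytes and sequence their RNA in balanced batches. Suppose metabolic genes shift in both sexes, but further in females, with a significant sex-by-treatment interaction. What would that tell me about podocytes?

The first alternative I'd weigh is unequal exposure. Dosing by weight doesn't guarantee equal concentrations, and female mice can have higher blood levels of rapamycin. For that to explain your result, male podocytes would need to spend substantially more of each interval uninhibited. Injection bypasses differences in feeding and gut absorption, 1.5 mg/kg should give peaks far above the nanomolar concentrations that inhibit mTORC1, and binding to FKBP12 prolongs its stay in tissue. The response in males also shows that they received an active dose. Outright underdosing is therefore unlikely, though different recovery late in the interval could contribute to the size of the gap.

I'd also consider tubular RNA, since proximal tubules are both metabolically active and sexually dimorphic. Sorting should leave too little to drive a broad shift in genes that podocytes express well, and tubular markers in your libraries will show whether that holds.

I'd read the result as showing that this rapamycin regimen changes podocyte metabolic gene expression in both sexes, and more strongly in females. The interaction is the right test for that claim. Because the whole animal was treated, it doesn't establish a cell-intrinsic difference in sensitivity, nor does RNA establish altered metabolic flux. Check the vehicle groups to see whether females start from a different baseline and converge on males. Harvest everyone at the same interval after the last dose, and save blood for rapamycin levels and a piece of cortex for podocyte phospho-S6. Comparable suppression would point to a difference downstream of mTORC1.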